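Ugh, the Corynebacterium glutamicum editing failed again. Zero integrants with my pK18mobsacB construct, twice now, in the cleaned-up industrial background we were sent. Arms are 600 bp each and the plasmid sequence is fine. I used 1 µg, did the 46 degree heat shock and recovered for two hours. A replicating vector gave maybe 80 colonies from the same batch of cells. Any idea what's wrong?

Your transformation efficiency is almost certainly too low. Integration is orders of magnitude rarer than establishing a replicating plasmid, so if those 80 colonies came from anything like 1 µg, zero is the expected result. I'd want around 100,000 per µg from the control before trying again. Your arms, heat shock and recovery time are reasonable.

There are three causes worth checking, in this order:

1. The cells are poorly competent. Grow a fresh batch in BHI with 0.5 M sorbitol (BHIS), 2.5% glycine and 0.1% Tween 80, from OD600 0.3 to about 1. Reduce the glycine if growth stalls, since industrial strains vary. Wash three or four times in ice-cold 10% glycerol, concentrate at least a hundredfold and use that day. Pulse in a 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms, expecting 4.5 to 5 ms. Transfer immediately into BHIS already at 46 °C for six minutes, then recover at 30 °C.
2. The strain restricts your DNA. Ask what "cleaned-up" covers: removing the CGP3 prophage from ATCC 13032 takes out the main restriction system, but other lineages may retain theirs. Plasmid from a dam/dcm-negative E. coli, such as JM110, often helps considerably.
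3. Selection is too harsh. Use 15 µg/ml kanamycin for single-copy integrants, as 50 can cost you real ones.

To separate the first two, transform old and fresh cells with 100 ng of replicating vector from three sources: your usual E. coli, the methylation-free strain and one of your 80 colonies (use lysozyme for that miniprep). A large effect of DNA source means restriction, while improvement across the board with fresh cells means competence.

Then use the best conditions for three or four pulses with 2 to 5 µg of well-desalted construct each, plate everything and wait three to four days. If efficiency stays low, conjugate from E. coli S17-1, heating the recipient at 48.5 °C for nine minutes beforehand and counterselecting the donor with nalidixic acid. Your construct is already mobilizable.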